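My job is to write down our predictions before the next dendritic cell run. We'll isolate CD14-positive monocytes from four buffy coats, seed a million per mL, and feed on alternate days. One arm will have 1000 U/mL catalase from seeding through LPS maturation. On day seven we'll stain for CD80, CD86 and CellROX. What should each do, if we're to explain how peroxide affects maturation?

What stands out is a permanent sink placed next to a source that can regulate itself. I could argue that outward diffusion will lower the level inside, or that buffering will hold it steady. Both arguments treat the source as fixed, and over several days I have no right to assume that.

Here the sink is catalase and the source is a differentiating cell. If I predict dim cells and get bright ones, I'll blame the enzyme and discard a good experiment. If I look only at the markers, I'll blame a shortage of oxidant.

I couldn't derive an overshoot from first principles, but that is what the sparse evidence for this system indicates. My prediction is lower CD80 and CD86, about a third less H₂O₂ in the medium, and CellROX around 60% higher, probably from greater production. The poor maturation may come from that rise.

I'll save supernatants for immediate Amplex UltraRed readings to verify scavenging. For each donor, I'll subtract each arm's unstained background from its CellROX median, then divide treated by untreated. Both arms will also get vehicle, MitoQ near 20 nM or DPI near 10 µM, titrated for lower signal and good viability. If the rise is responsible, these should restore CD86.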